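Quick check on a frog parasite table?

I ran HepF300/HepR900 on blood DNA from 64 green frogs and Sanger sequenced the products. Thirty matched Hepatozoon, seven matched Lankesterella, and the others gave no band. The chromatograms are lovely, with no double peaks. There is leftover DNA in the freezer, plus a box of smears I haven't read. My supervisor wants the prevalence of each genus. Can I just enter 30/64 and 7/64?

Best answer: Not yet, because you don't know whether those seven Lankesterella frogs also have Hepatozoon. Your primers were designed for Hepatozoon, but in mixed infections they prefer eimeriorinids such as Lankesterella, even sparse ones. The winning product can dominate so completely that you see no double peaks. With Hepatozoon this common, some of the seven may well have both.

1. Relabel them "Lankesterella present, Hepatozoon undetermined."

2. Run their leftover DNA with hemogregarine-specific primers, such as the HEMO pair, or by melt-curve qPCR. Include one of your Hepatozoon frogs to show that the assay picks up your lineage.

3. Read their smears. Gamonts establish a hemogregarine infection, but an empty slide could be a light one. Write "not detected" only after a negative independent molecular test.

4. If you choose qPCR, bring the extracts to one concentration, such as 10 ng/µl, and include plasmid standards from 5 to 500,000 copies. Put the cutoff where replicates start disagreeing by more than one cycle. Calibrate melting temperatures on controls and verify second peaks by sequencing. Leave mixed samples out of intensity estimates, since both products fluoresce.

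5. Tabulate all methods for each genus and count any verified positive. With P positive and U unresolved, report P/N to (P + U)/N. For Hepatozoon, you currently have 30/64 to 37/64, or 47–58%.

If you can afford it, put all 64 through qPCR. Light infections among the frogs with no band could add more positives than the seven retests. Treat 7/64 as a minimum too, since any of these methods can miss eimeriorinids.

The evidence for this primer preference is thin and comes from reptiles. You can check it for your parasites by mixing known templates of both genera in several ratios and sequencing what amplifies.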